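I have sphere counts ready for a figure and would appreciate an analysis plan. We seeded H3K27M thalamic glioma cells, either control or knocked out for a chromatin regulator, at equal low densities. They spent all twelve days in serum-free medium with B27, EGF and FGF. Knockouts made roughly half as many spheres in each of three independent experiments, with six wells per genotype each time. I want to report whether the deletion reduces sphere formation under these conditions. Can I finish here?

Analyze the day-twelve counts now, treating each independent experiment as one replicate. An early endpoint misleads when serum forces both genotypes to attach and die back, because controls may rebuild spheres only weeks afterward. That situation calls for four to five weeks of culture and separate analysis of floating and attached cells. Your cells stayed in serum-free medium with growth factors, so there is no such recovery to wait for.

Apply the same size cutoff to every well, ideally with the genotype hidden from the scorer. Calculate sphere-forming efficiency as spheres divided by viable cells seeded, multiplied by 100. Average the six wells for each genotype within each experiment, and plot the three pairs. Report the knockout-to-control ratio with a confidence interval calculated from the three log ratios.

You can describe the result as reduced sphere formation in stem medium, with the uncertainty that interval shows. Include ordinary growth and viability measurements before attributing it specifically to self-renewal, since slower division or poorer survival also lowers sphere counts.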